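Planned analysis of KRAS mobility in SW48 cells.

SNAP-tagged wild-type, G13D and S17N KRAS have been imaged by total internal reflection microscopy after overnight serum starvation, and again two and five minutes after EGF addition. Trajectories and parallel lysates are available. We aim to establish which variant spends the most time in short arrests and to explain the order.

We will calculate arrested time over tracked time, taking starved wild-type as the reference. S17N may rank first despite being inactive, because arrests reflect any slow binding partner. It holds the activator SOS1, which EGF leaves arrested roughly twice as much as the effector BRAF.

We will therefore track both partners at matching times and measure GTP loading before interpreting the order. This pattern is not consistent across laboratories, so we will attribute S17N arrests to SOS1 only if the two colocalize and SOS1 depletion reduces the arrests.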